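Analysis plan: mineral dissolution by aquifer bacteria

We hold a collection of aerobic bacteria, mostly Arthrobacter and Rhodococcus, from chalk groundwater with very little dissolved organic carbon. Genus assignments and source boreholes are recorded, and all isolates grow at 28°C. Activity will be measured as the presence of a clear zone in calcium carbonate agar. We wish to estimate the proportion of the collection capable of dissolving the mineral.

The primary outcome will be clearing on minimal agar without added sugar. Relying on glucose throughout could lose most positives, as it can suppress dissolution by cave Streptomyces on minimal medium while promoting it on dilute nutrient agar. That pattern is not established for groundwater bacteria, so we will test it and apply no borrowed correction factor.

Each litre will contain CaCO₃ (2 g), L-asparagine as nitrogen source (0.5 g), K₂HPO₄ (0.5 g), MgSO₄·7H₂O (0.2 g), FeSO₄·7H₂O (0.01 g) and agar (10 g). Every isolate will also be spotted on this medium supplemented with 5 g/l glucose. Growth and clearing will be recorded independently against uninoculated plates after four weeks at 28°C.

Among N isolates, let A clear both media, B only the sugar-free medium and C only the glucose medium. We will report (A+B)/N and (A+C)/N, with (A+B+C)/N as a lower bound on laboratory capacity. B exceeding C will point towards net suppression. Other isolates will be listed as lacking detectable dissolution on these media.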